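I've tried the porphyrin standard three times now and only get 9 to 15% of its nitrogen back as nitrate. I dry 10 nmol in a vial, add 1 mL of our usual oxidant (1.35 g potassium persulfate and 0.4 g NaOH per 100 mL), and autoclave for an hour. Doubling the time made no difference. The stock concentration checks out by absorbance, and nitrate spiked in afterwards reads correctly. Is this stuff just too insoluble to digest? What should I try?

My best bet is that your oxidant has too little base. It contains 50 mM persulfate and 100 mM NaOH, and each persulfate releases two protons as it decomposes, leaving no margin. Extra time won't help, because persulfate is spent early at 121°C.

Check a finished digest with pH paper, then make fresh reagent with 2.0 g NaOH per 100 mL (0.5 M) and the same persulfate. It should finish above pH 12. At that strength, even water-insoluble vanadyl octaethylporphine can convert almost completely without pretreatment, probably because of the large excess of base. Other porphyrins may differ.

Insolubility is the next suspect if yields stay low, especially if you see colored residue or a dichloromethane rinse of the emptied vial shows a Soret band. Dry the standard as a thin film, low enough for the reagent to cover it, and remove all solvent, which consumes oxidant.

For the next run, compare the old and new reagents in triplicate, with blanks. Add a third set that you first bleach in solution under UV, in quartz tubes for about six hours, then dry and digest with the new reagent. This breaks the porphyrin into more easily digested fragments, and is your fallback if extra base isn't enough. If yield and δ15N agree with and without UV, skip it for this standard, but keep it for natural extracts until you've checked those too.

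Expect 40 nmol nitrate from 10 nmol porphyrin, and compare blanks carefully, since extra NaOH can bring extra nitrogen.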